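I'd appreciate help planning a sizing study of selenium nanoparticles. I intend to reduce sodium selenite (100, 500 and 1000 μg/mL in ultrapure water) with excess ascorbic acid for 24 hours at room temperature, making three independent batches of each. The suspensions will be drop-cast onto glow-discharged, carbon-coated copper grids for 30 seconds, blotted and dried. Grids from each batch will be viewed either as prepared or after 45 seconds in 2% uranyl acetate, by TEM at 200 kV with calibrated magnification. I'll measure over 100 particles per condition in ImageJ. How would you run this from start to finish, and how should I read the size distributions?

Your stained and unstained grids differ in more than contrast, since uranyl acetate can leave dense deposits, particularly where it meets leftover reagents. These would have to be numerous and particle-like to shift a distribution. Selenium is readily visible without stain, though, so your as-prepared grids provide a uranium-free measurement of every batch. Dried ascorbate and sodium salts should mostly form faint films or irregular crystals after blotting, which are hard to confuse with dense, round selenium particles.

Sampling also needn't be equal across concentrations. Without an added stabiliser, the more concentrated batches may clump and settle faster. That would matter if you sampled only the supernatant, but resuspending and measuring individual particles should keep the bias modest.

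I would run it as planned. Your selenite is about 0.6, 2.9 and 5.8 mM, so use a fixed molar excess of ascorbic acid, such as fourfold, keep the mixing consistent and record the pH. After 24 hours, note the orange-red colour and any sediment, gently resuspend, and prepare both grids straight away. Image several widely separated squares at modest beam dose, because amorphous selenium can deform under a focused beam. In ImageJ, set the calibrated scale and measure the equivalent circular diameter of every clearly bounded particle, scoring fused clumps separately. Plot each batch, report its median and spread, and compare concentrations using the three batch medians.

Read the results as number-weighted diameters of dried selenium particles, taking the unstained grids as your primary measurement. The stained cores should broadly agree, with any halo excluded, and specks seen only after staining should be left out. A shift that recurs across batches is a real effect of the synthesis conditions on particle size, although clustering on a dried grid doesn't by itself establish aggregation in suspension.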